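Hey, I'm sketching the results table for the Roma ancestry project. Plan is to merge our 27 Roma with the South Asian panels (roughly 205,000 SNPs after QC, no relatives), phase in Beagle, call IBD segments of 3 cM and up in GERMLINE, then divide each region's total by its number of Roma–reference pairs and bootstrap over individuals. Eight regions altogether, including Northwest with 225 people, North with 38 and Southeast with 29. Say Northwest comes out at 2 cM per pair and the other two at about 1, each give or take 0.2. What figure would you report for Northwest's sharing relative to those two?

On those numbers, Northwest shares about twice as much per pair as either North or Southeast.

The thing that could undo that is the imbalance of 225 people against 38 and 29, since a bigger panel will turn up more segments. But you're dividing by the number of pairs, which is 6,075 for Northwest, 1,026 for North and 783 for Southeast. Adding people raises the total length and the denominator in proportion, so the expected average stays put. Panel size would matter if you ranked raw totals or each Roma individual's best match. Here the smaller panels mainly give noisier means, which your bootstrap over individuals captures.

If the 0.2 values are standard errors and roughly independent, each difference is 1 cM with an error of about 0.3, or some three and a half standard errors. The ratio is roughly 2 ± 0.45, and you can take its exact interval from the bootstrap replicates.

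The twofold reading holds, so report about twice the sharing, at 2 versus 1 cM per pair.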